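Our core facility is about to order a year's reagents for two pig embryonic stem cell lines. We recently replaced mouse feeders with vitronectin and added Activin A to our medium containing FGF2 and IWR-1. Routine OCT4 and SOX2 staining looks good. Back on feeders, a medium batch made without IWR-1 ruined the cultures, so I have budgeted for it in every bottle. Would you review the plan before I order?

Spend about three weeks finding out whether the new cultures need that inhibitor. Your bad batch was used on feeders, which are a likely source of the WNT that IWR-1 opposes. Primed bovine cells require it on feeders but can retain OCT4 and SOX2 for four passages or more without it on vitronectin with FGF2 and Activin A. Deliberate WNT activation brings the requirement back. That outcome varies among labs and cannot be assumed for pigs, so test your own stocks.

Set up each line with and without your usual IWR-1 dose. Divide each condition again, with and without the WNT activator CHIR99021, starting from the bovine dose of 3 µM. Include a feeder plate lacking IWR-1. Count cells and stain after four to five passages.

Healthy untreated cells, marker loss under CHIR99021 and rescue by IWR-1 together suggest that background WNT is too low to matter. If untreated cells lose markers, keep buying the inhibitor and investigate feeder carryover or the cells' own WNT.

Either way, stock it for feeder work, and validate long-term growth, karyotype and differentiation before changing routine medium.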